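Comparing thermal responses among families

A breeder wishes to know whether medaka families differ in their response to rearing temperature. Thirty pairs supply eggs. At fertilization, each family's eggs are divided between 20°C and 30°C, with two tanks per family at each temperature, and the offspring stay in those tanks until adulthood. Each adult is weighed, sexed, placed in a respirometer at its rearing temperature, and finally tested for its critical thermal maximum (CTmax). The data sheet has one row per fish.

Begin by tracing the temperatures each animal has experienced. When a fish passes from warm water to cold, the earlier acclimation, and perhaps the heat testing that went with it, can keep CTmax high and metabolic rate low for weeks. Such experiments call for testing cold first or allowing a longer cold period. These medaka, however, have lived at one temperature since fertilization. There is no treatment order to account for, and the standard split-family analysis applies.

1. Plot each trait against body mass at each temperature, and check for recording errors. Take the natural logarithm of metabolic rate, and leave CTmax in degrees.

2. Code temperature as 0 for cool and 1 for warm, give each tank a unique label, and fit `trait ~ temperature + log(mass) + sex + (1 + temperature | family) + (1 | tank)`. Family slopes can be estimated because each family has replicate tanks at both temperatures.

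3. Inspect the residual spread in the two treatments. If it differs, fit a separate residual variance for each.

4. Report the temperature coefficient with its confidence interval. For CTmax, this is the mean warm-minus-cool difference. For metabolism, divide it by ln(2) to obtain log2(warm/cool) at a common body mass.

5. Report the standard deviation of the family slopes, also with an interval. This answers the breeder's question, since it measures how much families differ in their response.

6. Draw a line joining each family's two fitted means to display those differences.

The estimates describe families, because no individual was measured in both environments. They include the effects of developing at each temperature, and the metabolic contrast also includes the direct effect of the temperature in the respirometer. No additional acclimation period or order term is required.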